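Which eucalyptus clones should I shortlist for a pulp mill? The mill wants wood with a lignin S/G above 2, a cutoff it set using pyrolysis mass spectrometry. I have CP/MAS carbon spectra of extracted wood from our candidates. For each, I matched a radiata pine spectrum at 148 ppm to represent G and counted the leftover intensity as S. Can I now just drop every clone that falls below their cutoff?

Your pine spectrum has its own shoulder at 153 ppm, so subtracting it probably erased real S. Expect roughly correct rankings but compressed, approximately halved ratios, which could disqualify good clones.

Refit before shortlisting. Establish positions, widths and shapes on one typical spectrum, with S at 153 ppm and G at 148.5 and 146.5 ppm, then vary only amplitudes between clones. The area ratio A(153) / [A(148.5) + A(146.5)] should match pyrolysis much better. Evidence is mixed and comes from poplar, so have a few clones measured the mill's way.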